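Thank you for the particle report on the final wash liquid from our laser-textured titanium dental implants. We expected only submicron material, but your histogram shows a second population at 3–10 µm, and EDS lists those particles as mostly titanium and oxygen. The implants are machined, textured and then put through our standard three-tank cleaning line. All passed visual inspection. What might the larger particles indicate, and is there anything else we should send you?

The larger particles are most likely oxidized titanium from the textured surface: resolidified spatter, flakes of redeposited material or, if your tanks are ultrasonic, broken pieces of the texture itself. Even brief sonication can chip fragile laser textures, though whether it does on your titanium needs checking. Clumps of submicron particles, machining debris and carryover between tanks are also possible. Visual inspection would miss all of these.

Shape under SEM is the quickest guide. Spheres suggest spatter, which calls for better fume extraction or lower pulse energy. Angular flakes suggest brittle oxide, helped by argon shielding or less heat input. Fractured chunks matching the texture suggest cleaning damage, so trial gentler ultrasonics or a CO₂-snow jet. Fluffy clusters may simply have formed during filtration, while striated chips point to insufficient cleaning after machining.

Please send unused wash liquid, samples from all three tanks, and a blank run without implants. If that blank contains the particles, change the baths and filters. We would also like three implants each from after machining, texturing and final cleaning, packed so the texture touches nothing. Include the alloy grade, laser and ultrasonic settings, and bath change records.

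The main question is whether finished implants still shed, since wash liquid only shows what came off. We would extract the same implants repeatedly in fresh liquid. Persistent counts suggest the surface itself is breaking up, through weak adhesion or excessive ultrasonics. Falling counts suggest removable residue but cannot exclude early damage, so we would also compare the same spots by SEM before and after your cleaning line. I would ask your quality team to hold the lot until that is settled.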